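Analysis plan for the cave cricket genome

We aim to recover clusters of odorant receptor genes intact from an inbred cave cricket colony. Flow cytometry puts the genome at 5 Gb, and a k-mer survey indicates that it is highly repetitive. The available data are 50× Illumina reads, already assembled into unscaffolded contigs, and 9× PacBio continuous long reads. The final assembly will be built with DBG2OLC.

We will select anchors before assembly, because supplying every contig lets collapsed repeats and erroneous fragments confuse long-read overlaps. A depth-versus-length plot will identify the single-copy band where long contigs gather. Only contigs exceeding 300 bp and lying within that band, initially 50% to 150% of its central depth, will proceed. Losing most contigs and around two-fifths of their bases will be acceptable, as the long reads also contain that sequence. The draft may become both larger and less fragmented. Because supporting evidence is narrow, an otherwise identical unfiltered assembly will measure any benefit.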